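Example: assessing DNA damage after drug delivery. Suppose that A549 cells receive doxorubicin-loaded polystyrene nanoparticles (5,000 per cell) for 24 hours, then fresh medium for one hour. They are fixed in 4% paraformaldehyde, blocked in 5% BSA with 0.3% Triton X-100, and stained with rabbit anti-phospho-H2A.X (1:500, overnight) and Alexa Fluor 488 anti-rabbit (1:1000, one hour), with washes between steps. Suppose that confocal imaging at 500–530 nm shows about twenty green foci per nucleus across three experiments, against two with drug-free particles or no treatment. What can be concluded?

Let's start with what makes a green spot. Phospho-H2A.X accumulates around DNA breaks, and doxorubicin produces breaks by trapping topoisomerase II. We have twenty foci against two, so we need to ask whether anything else could supply eighteen extra spots per nucleus.

Could the secondary antibody be sticking to particles or to stressed cells? Polystyrene does adsorb protein, but we have blocked with 5% BSA and washed, and the drug-free particles give the same count as untreated cells. We would need sticking that appears only with the drug and also forms discrete spots inside nuclei. The particles should stay mainly in cytoplasmic vesicles, which confocal sectioning largely separates from the nuclear interior, and nonspecific staining of damaged cells tends to be diffuse. Omitting the primary antibody would check this directly, but it is an unlikely source of a tenfold rise.

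Could we be seeing doxorubicin itself? It is excited at 488 nm, and the drug-free controls would not reveal that. However, it emits mainly around 560 to 600 nm, with very little in our 500 to 530 nm window. Nuclear doxorubicin is also spread through the chromatin and strongly quenched by intercalation. At most we would expect a faint haze, far short of twenty distinct Alexa Fluor 488 foci. The hour in fresh medium does not trouble us either, since these foci persist for hours.

So we can conclude that the loaded particles induce a clear DNA damage response in A549 cells, with about ten times the background number of γH2A.X foci, while the carrier alone causes no detectable increase at this dose. The likeliest explanation is that active doxorubicin reaches the nucleus and causes double-strand breaks. The count is an index of that damage, and it does not tell us where the drug was released or whether the particles outperform free drug.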